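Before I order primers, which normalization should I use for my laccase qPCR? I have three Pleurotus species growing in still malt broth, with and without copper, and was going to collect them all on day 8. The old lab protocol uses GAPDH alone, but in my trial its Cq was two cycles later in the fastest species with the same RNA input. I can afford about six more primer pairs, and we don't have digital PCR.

Use the geometric mean of two or three validated reference genes, and compare copper induction within each species. The GAPDH shift could reflect primer mismatch or an older, starving culture.

1. Order pairs for EF1-alpha, actin, beta-tubulin and RPB2, targeting sites identical in all three species. Save two pairs for redesigns.
2. Check each pair in each species for 90 to 110% efficiency and a single melt peak.
3. Rank them alongside GAPDH with geNorm or NormFinder, rejecting any that shift with copper by more than about half a cycle.
4. Run a quick time course of free amino acids (ninhydrin) and sugar in the broth, since laccase depends on nutrition and culture age, and growing mats may already be depleted. Harvest each species with a similar share left of whichever runs out first, provisionally half or more. Failing that, sample days 3, 5, 8 and 11 and freeze broth to check later.

To compare absolute levels between species, use amplicon standard curves and report copies per nanogram of RNA.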